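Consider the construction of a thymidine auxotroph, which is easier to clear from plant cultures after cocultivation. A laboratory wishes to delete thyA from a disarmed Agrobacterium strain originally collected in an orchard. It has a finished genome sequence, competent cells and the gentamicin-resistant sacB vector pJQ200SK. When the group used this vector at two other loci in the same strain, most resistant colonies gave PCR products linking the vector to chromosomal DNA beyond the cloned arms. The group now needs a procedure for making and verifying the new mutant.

Use conventional two-step allelic exchange with the vector already in hand. A non-replicating donor must integrate before it is lost, and in some Agrobacterium strains that event is never recovered. Neither extra screening nor harsher counterselection helps in those strains, and a replicating donor with separately marked cassette and backbone becomes worthwhile. Here, the earlier PCR products show that this very strain readily integrates this very vector. A replicating design would add cloning, a marker excision step and an FRT scar without answering any need.

1. Clone about 1 kb from each side of thyA into the vector, joining the arms directly and sparing neighboring genes.
2. Introduce the construct and select on gentamicin at 28°C. Plate untransformed cells alongside to confirm that the drug suppresses background growth.
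3. Purify several colonies. Verify integration with one vector primer and one chromosomal primer beyond an arm, testing both sides because either arm can recombine.
4. Grow independent integrants overnight without antibiotic to allow the second crossover. Supply thymidine from this point onward, since the desired cells cannot grow without it.
5. Spread dilutions on medium containing thymidine and 10% sucrose, which selects against sacB.
6. Patch survivors onto supplemented plates with and without gentamicin. Discard resistant isolates, which still carry the vector.
7. Amplify across the locus with primers outside both arms. Excision can restore the parental gene, so examine a few dozen isolates for the shorter product.
8. Restreak a candidate, confirm the deletion by sequencing, and show that growth on minimal medium requires thymidine.
9. Test DNA delivery with a reporter, using the parent for comparison.

The finished strain carries neither a marker nor a scar. The choice of donor would need revisiting only if the third step unexpectedly revealed no true integrants.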